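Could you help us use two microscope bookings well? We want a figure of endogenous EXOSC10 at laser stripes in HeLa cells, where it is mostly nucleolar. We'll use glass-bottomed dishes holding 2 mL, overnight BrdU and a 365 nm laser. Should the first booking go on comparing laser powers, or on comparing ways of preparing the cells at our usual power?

What catches my eye is that your protein begins the experiment concentrated in one place, and you want to see it in another. In such cases the original site dominates the image, and probably holds on to most of what could have moved. A stronger stimulus isn't a dependable answer to either difficulty.

For you, that means brilliant nucleoli and barely visible stripes. You could spend the whole booking turning up the laser and leave doubting that EXOSC10 is recruited.

Use it on preparation, comparing dishes with and without nucleolar release. An hour before irradiation, add 2 µL of 40 µM actinomycin D to your 2 mL, giving 40 nM, and include it in any replacement imaging medium. This moves EXOSC10 into the nucleoplasm and makes stripes prominent, although the gain hasn't been quantified. Fix at 30 minutes and co-stain for γH2AX. Keep one treated dish unirradiated to check redistribution and background damage.

Take care over the dilution. At 40 nM the drug preferentially inhibits RNA polymerase I, whereas at 8 µM it also blocks polymerase II and impairs the recruitment you want to photograph.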